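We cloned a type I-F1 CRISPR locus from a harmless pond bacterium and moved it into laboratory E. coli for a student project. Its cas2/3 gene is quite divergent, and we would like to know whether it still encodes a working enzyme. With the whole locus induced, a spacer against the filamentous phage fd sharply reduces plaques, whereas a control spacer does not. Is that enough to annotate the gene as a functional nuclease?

What catches my eye is fd, a single-stranded DNA phage very closely related to M13. Type I-F1 Cascade can stop M13 plaques without its nuclease, so your locus might protect even if cas2/3 has decayed. That knowledge rests on one system, and the blocking mechanism is unresolved, so check yours directly.

Have the students build four strains, all with the targeting crRNA: no Cas proteins, Cas2/3 only, Cascade only, and both. If protection vanishes without Cas2/3, plaques are a valid test of its function. If Cascade matches the complete set, they cannot support your annotation.

In that case, measure how well each strain rejects a multicopy plasmid carrying the exact protospacer and appropriate PAM. Keep inducer and selection for all plasmids in the agar, and express rejection as non-target transformants per microgram divided by target transformants per microgram. Collect three or more independent replicates.

Expect some rejection from Cascade itself. Your evidence for a working gene is a reproducible increase beyond that when Cas2/3 is added. Calling it a nuclease is safest after seeing purified protein cut target DNA.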